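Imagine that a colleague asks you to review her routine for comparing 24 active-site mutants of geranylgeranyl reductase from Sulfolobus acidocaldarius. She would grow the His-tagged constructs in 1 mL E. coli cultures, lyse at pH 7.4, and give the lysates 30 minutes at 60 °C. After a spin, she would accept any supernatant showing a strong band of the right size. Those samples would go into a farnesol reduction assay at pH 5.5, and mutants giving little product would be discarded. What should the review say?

She should leave the lysates unheated and purify the mutants on cobalt resin, using the His tags they already carry.

Her gel would show what is soluble at pH 7.4, whereas her results depend on what is soluble at pH 5.5. A heat-enriched preparation of this enzyme can largely precipitate on acidification, so she could spoil the whole comparison and discard useful mutants. The evidence is a passing observation, and the cause has not been established. Heating might subtly damage the reductase. Alternatively, residual host proteins and nucleic acids might precipitate, either carrying the enzyme with them or making up much of the solid. Whatever the explanation, unheated affinity purification gives active reductase with no detectable precipitation at pH 5.5.

The revised routine is as follows.

1. Filter the lysate from each 1 mL culture.
2. Bind it to a 20 µL cobalt resin tip with five rounds of pipetting, and wash the resin.
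3. Elute in 80 µL of 10 mM PBS, pH 7.4, containing 25 mM EDTA and 50 mM NaCl. This strips the cobalt from the resin, but recovers about as much enzyme as imidazole does, and more than EDTA at pH 5.5.
4. Add 75 µL of eluate to 18.5 µL of a mix containing 1.08 mM FAD, 13.52 mM farnesol and 135 mM succinic acid, pH 4.0.
5. Start the reaction with 6.5 µL of 1 M dithionite, which gives a final pH of 5.5.
6. Incubate for 1 hour at 37 °C, then measure the product.

If she prefers to elute with imidazole, she must desalt before the assay. Imidazole resists acidification and can interfere with derivatizing and recovering the product.

Heated samples remain fine for a gel that simply checks expression. For deciding which mutants to keep, she should assay the unheated eluates.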